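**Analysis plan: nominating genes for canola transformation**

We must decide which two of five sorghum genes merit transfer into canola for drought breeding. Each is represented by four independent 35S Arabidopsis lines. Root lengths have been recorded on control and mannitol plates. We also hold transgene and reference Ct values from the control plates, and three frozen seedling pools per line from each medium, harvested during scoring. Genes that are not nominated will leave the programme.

No gene will be rejected until its expression on mannitol is known, because stress can lower 35S-driven transcripts and conceal a benefit. How commonly this happens is unknown.

We will assay the frozen pools from both media, subtracting the mean Ct of treatment-stable references from transgene Ct to obtain ΔCt. Each gene will be judged on its lines with the lowest mannitol ΔCt. Retention, 2^−(mannitol ΔCt − control ΔCt), will accompany root lengths. Genes showing no benefit whose transcripts fall across lines, beyond replicate variation, will be classed as unresolved and kept for retesting.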